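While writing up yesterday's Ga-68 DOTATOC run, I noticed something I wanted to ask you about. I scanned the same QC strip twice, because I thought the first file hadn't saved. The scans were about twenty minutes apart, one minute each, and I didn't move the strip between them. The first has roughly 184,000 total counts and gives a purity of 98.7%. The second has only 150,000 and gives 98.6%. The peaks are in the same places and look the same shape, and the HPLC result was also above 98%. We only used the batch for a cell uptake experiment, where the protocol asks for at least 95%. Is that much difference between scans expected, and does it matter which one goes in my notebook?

Yes, that is just what decay predicts. Gallium-68 has a half-life of 68 minutes, so about 81.5% remains after twenty minutes, taking 184,000 counts to 150,000. Purity is a ratio within each scan, so decay cancels out, and 98.7% versus 98.6% is ordinary counting and integration variation. The batch comfortably meets your 95% limit, and the HPLC agrees.

Record the first scan as your result, since it was the intended measurement. Keep both files with their times, and add a line such as "Same strip rescanned about 20 minutes later because the first file was thought unsaved; purity 98.6%, counts consistent with decay."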